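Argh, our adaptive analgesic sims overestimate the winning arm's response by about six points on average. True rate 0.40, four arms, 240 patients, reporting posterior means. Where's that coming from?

That's most likely the winner's curse. The arm you pick tends to be the one that got lucky, and a posterior mean with a weak prior does almost nothing to correct for it. With 60 patients per arm and a true rate of 0.40, each estimate has a standard error of about 6.3 points, and the best of four equal arms averages about one standard error too high. If all your arms are at or near 0.40, that's your six points, with no bug needed.

If the winner is truly well ahead of the others, selection explains less. Then suspect early stopping for success, or averaging only over trials that declared a winner, both of which favour lucky highs. Report bias across all runs as well as successful ones, and try a later first look. An optimistic prior is the other candidate, though Beta(1,1) adds only about 0.3 points here.

To separate these, rerun with a fixed 60 per arm and no stopping, recording raw proportions and posterior means for both the winner and one arm named in advance. The named arm's raw proportion should average 0.40, and if it doesn't, check the data generation. A gap between raw and posterior means is the prior, and the winner's excess is selection. Then switch adaptation and stopping back on in turn to see what each adds.

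For reporting, I'd use a hierarchical model that shrinks the active arms towards their common mean, leaving any placebo separate. A half-normal prior with scale 0.5 on the between-arm standard deviation of the log odds is a reasonable start. Check bias and interval coverage with equal arms and with one clear winner, which it will tend to underestimate. If you need an unbiased estimate, use only patients recruited after selection, at a cost in precision.

Whichever you choose, size any follow-up trial on the corrected estimate, or it will probably be underpowered.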